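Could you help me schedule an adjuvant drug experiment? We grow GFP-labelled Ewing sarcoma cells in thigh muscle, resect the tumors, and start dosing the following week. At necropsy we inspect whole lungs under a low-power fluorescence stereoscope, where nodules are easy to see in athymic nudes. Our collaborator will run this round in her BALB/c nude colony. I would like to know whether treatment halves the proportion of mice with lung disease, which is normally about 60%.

A quick stereoscope count could declare affected mice free of disease and make a useful drug look untestable. Whole-lung fluorescence favors large, superficial deposits. BALB/c nudes may have metastases about as often as your athymic mice, but with lesions too small to see this way.

Build the experiment around histology. Begin with about ten untreated mice, preferably alongside athymic nudes, and resect at 0.8–1 cm³. Slow arrival at that volume is a warning, and waiting longer afterward may not restore visibility.

Photograph and fix all lungs, including those with no green spots. Score evenly spaced H&E levels for incidence, number of foci and lesion size. Stain ambiguous foci for a human tumor marker, and tighten the spacing if deeper cuts of negative blocks reveal tumor.

Provisionally allow 42 evaluable mice per arm for 60% versus 30%, at 80% power and two-sided 5% significance, then revise using the pilot's histological incidence.

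The strain effect is thinly documented and not consistent across labs. Check yours by calculating how many of the section-positive lungs the stereoscope caught.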